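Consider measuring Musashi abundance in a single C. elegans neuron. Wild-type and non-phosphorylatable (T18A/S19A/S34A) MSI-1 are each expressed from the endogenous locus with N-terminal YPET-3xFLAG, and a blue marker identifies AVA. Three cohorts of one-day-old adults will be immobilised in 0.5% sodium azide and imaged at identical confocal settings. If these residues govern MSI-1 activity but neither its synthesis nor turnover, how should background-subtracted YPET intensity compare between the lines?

Each MSI-1 molecule carries one YPET, so background-subtracted fluorescence in AVA reports how much of the protein is present. That amount is set by the balance between synthesis and turnover. Both versions are expressed from the endogenous locus, and by assumption the three substitutions change neither rate. They can alter what MSI-1 does to its target RNAs without altering how many molecules the neuron contains, and YPET fluoresces whether or not its partner is phosphorylated.

One might wonder whether attaching YPET-3xFLAG disturbs MSI-1 enough to make the measurement misleading. To change this comparison, the tag would have to affect the abundance of one version differently from the other. Both lines carry the same tag in the same position, so any general effect on expression, stability or function is shared, and nothing here suggests a mutant-specific one. The tag therefore gives no reason to expect a difference.

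The animals are also matched for age, azide treatment and confocal settings, and the blue marker allows the same neuron to be outlined independently of its YPET brightness. Individual worms will vary, and whole cohorts may run slightly brighter or dimmer, but neither source of scatter should consistently favour one genotype.

YPET intensity in AVA should be essentially the same in the two lines, giving a mutant to wild-type ratio of about 1 across the three cohorts.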